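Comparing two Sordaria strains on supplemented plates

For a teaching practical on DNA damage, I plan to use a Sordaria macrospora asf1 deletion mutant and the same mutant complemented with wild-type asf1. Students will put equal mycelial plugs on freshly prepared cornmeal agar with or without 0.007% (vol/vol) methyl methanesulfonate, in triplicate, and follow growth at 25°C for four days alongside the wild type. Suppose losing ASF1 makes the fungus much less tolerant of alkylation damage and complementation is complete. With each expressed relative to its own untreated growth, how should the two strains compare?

Methyl methanesulfonate methylates DNA bases, producing lesions that stall replication, so hyphae that cope poorly with this damage extend slowly or stop. It gradually hydrolyses in agar, but the plates are fresh and all strains receive the same exposure. The deletion mutant may also grow more slowly without treatment, which dividing by its own untreated growth accounts for.

The mutant should therefore retain a much smaller fraction of its normal growth, possibly barely leaving the plug. The complemented strain should retain a much larger fraction, matching the wild type. Have students mark the colony fronts daily and compare extension rates before the fastest colonies reach the plate edge.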